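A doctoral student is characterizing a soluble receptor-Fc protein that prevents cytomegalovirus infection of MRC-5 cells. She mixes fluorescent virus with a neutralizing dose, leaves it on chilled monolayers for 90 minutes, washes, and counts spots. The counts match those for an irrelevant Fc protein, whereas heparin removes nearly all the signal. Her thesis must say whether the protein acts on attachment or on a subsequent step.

The telling detail is that the monolayers were chilled throughout binding.

**1. Do her counts establish that attachment is spared?**

No. Cold binding may mostly measure tethering to heparan sulfate, which is all that heparin validates. Firmer receptor binding at 37°C can be inhibited while cold counts stay normal. For now, she can report only unchanged binding on ice.

**2. Which experiment is missing?**

She should preincubate virus carrying distinct capsid and envelope labels with buffer, decoy or control protein for two hours at 37°C, then divide it among cold binding, warm binding and infectivity assays. Warm cells receive virus for 20 minutes, then medium with the same treatment for 100 minutes before fixation. She counts every particle, without protease stripping, and scores envelope-free capsids as penetrated.

**3. How should she read the outcome?**

She divides treated by control values to obtain A for particles per cell and P for the penetrated fraction. Low A suggests weakened stable attachment, provided an early time course argues against degradation. Normal A with low P supports blocked penetration. Both can fall together.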